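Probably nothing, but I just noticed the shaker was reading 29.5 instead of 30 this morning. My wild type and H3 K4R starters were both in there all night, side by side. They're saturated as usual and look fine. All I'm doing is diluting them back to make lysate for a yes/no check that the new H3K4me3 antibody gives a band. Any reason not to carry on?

No, carry on. Half a degree is within the normal wobble of a shaker, both strains saw the same conditions, and it won't affect whether the antibody gives a band.

Dilute to an OD600 of about 0.2 and harvest equal amounts of cells at around 0.8. You should see a band at roughly 15 to 17 kDa in the wild type and none in K4R. Probe for total H3 too if you have the antibody, so you know that an empty K4R lane really had histone in it.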